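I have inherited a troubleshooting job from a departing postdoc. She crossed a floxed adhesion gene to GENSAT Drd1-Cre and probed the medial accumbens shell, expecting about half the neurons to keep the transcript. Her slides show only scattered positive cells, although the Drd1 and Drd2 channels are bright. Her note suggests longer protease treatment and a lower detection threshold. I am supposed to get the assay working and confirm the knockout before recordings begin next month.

Before changing anything, I should ask whether half was a safe expectation. This Cre line can take the mRNA out of most D2 neurons in the shell, so her slides may be accurate. Tuning until half the cells light up could hide real loss.

What I need most is a Cre-negative brain processed beside hers. If its D2 neurons stain well, the assay works and the conditional D2 neurons are depleted. I also want a germline null, since accepting single dots can make something like one null cell in five positive. Many of her scattered cells could be background. I'll get the probe coordinates and run RT-PCR across the deleted exons to look for a surviving short transcript.

The reference brains will determine my intensity and dot thresholds, and someone else will code the slides. From the positive fractions I'll compute (conditional − null) / (Cre-negative − null) for each population.

I can't assume this behavior carries over to every allele, as support for it is slim. But unless D2 retention comes out near 100%, we shouldn't record those neurons as unaffected controls.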